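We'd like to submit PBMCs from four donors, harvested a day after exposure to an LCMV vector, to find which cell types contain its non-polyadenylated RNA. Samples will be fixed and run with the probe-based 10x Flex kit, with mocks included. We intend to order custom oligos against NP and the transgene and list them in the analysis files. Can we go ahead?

Ordering special reagents for a target that lacks the usual capture feature is sometimes wasted effort, because a general primer may copy it anyway. That happens in the 10x 5′ kit, where plain oligo-dT reveals LCMV vector RNA in about a third of monocytes in day-old exposed cultures, once the reference includes it.

Such incidental capture requires the cellular RNA itself to be copied into the library. Flex instead sequences probe pairs that have hybridized to chosen targets and been ligated, and the human panel has none for your vector. Your custom oligos are therefore necessary. Order them as probe pairs to the manufacturer's specifications, and submit the samples as planned.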